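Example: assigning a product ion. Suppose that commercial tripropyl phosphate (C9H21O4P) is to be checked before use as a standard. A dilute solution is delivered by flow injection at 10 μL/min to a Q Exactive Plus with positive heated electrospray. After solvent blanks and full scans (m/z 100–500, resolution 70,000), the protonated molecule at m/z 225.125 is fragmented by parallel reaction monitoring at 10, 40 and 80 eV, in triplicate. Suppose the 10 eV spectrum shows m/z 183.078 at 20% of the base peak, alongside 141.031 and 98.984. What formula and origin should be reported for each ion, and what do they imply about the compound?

The Orbitrap measures the mass-to-charge ratio of ions leaving the collision cell, so accurate mass establishes composition but not origin. The precursor fits C9H22O4P+, and the three lower masses are spaced by 42.047, corresponding to C3H6. This is the expected behaviour of a protonated trialkyl phosphate, which eliminates an alkene with hydrogen transfer to oxygen.

One alternative deserves consideration. Protonated triethyl phosphate has exactly the same formula as the ion at 183.078, and flow injection provides no separation, so the two would be indistinguishable in a full scan. In parallel reaction monitoring, however, the quadrupole selects a narrow window around 225.125 before fragmentation. An ion 42 units lower is rejected, and leakage sufficient to give 20% of the base peak is implausible. A co-isolated adduct would need both the right mass and considerable abundance, and the usual proton, ammonium and sodium adducts of triethyl phosphate fall well outside the window. Moreover, triethyl phosphate loses ethene to give 155.047 and 127.015, and cannot readily account for 141.031. If it were the only ester present, it would give a full-scan peak at 183.078 but not this product spectrum. The ion at 98.984 is common to many alkyl phosphates and is informative here as the end of the sequence.

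The ions should therefore be reported as m/z 183.078, C6H16O4P+, [M+H−C3H6]+, protonated dipropyl phosphate; m/z 141.031, C3H10O4P+, [M+H−2C3H6]+, protonated monopropyl phosphate; and m/z 98.984, H4O4P+, [M+H−3C3H6]+, protonated phosphoric acid. Each step is a loss of neutral propene, and the higher energies should shift intensity towards 98.984. Together they support a phosphate triester carrying three propyl groups and give no evidence of triethyl phosphate contamination. They do not establish purity or distinguish n-propyl from isopropyl, which would require chromatography or NMR.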